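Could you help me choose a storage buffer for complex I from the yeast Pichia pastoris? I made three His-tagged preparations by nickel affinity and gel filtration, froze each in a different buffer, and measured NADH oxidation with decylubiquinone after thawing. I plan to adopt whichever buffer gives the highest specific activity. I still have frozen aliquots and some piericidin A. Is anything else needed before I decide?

Repeat the comparison with deamino-NADH (dNADH). Pichia has an alternative NADH dehydrogenase, NDH2, which catalyzes the reaction you measured. In Yarrowia, this enzyme can survive both columns in amounts that vary by preparation, so your winning buffer might simply hold the most contaminated batch. Complex I oxidizes dNADH, whereas NDH2 essentially does not.

1. Assay 0.5 µg/mL enzyme at 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone.
2. Start with 200 µM dNADH, with and without 1 µM piericidin A, and run matching NADH wells.
3. Divide the absolute slope of A340 minus A380 per minute by (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL) to obtain µmol/min/mg.
4. Rank buffers by dNADH rate. Treat rates matching inhibited fresh enzyme as background, and do not scale them up for complex I content.

Carryover in your Pichia preparations is unproven. Piericidin-insensitive activity seen only with NADH would indicate it. If both donors agree in rate and inhibition for every batch, NADH is adequate.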